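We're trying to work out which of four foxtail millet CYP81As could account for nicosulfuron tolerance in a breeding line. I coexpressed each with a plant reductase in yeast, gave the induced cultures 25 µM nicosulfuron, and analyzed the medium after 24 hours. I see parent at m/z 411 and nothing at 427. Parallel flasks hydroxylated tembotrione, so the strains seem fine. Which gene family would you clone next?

Retest these four as microsomes with NADPH before cloning anything else. Intact yeast can show no nicosulfuron product while carrying a P450 that hydroxylates it well, and tembotrione turnover cannot exclude that. Limited entry into cells is the likely but unproven reason. Whether different feeding conditions would help is unknown.

Bead-lyse induced cells in the cold, clear at 10,000 × g, and collect membranes at 100,000 × g. For each 100 µL reaction, use 250 µg protein and 200 µM nicosulfuron in 50 mM Tris-HCl, pH 7.5. Start with 1 mM NADPH and hold at 28 °C for 20 minutes, extending to 120 for faint activity. Quench with an equal volume of acetonitrile:hydrochloric acid (99:1), spin, and inject 5 µL promptly, as acid hydrolyzes sulfonylureas.

Your essential control is maize CYP81A9 on nicosulfuron itself. Accept a 427 peak if it requires NADPH, exceeds empty-vector background, and has the right accurate mass and fragments.

Keep your flask protocol, however. Microsomes can overlook pinoxaden and clodinafop oxidation, so blanks on substrates unvalidated in microsomes need a 24-hour feeding beside empty-vector yeast.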